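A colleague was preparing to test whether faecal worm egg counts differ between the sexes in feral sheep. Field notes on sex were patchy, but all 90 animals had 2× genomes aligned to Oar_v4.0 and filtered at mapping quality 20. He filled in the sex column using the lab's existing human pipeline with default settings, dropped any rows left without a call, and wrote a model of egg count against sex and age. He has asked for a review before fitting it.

The dropped rows need attention before the model does, because they probably include most of the ewes. Relative X coverage on this assembly runs at roughly 0.74 in females and 0.42 in males. Human limits of 0.80 and 0.60 accept the rams while stranding typical ewes, leaving little to compare. Resequencing would not help.

He should restore every animal and compute Rx, the average of the 26 ratios of length-normalised X reads to length-normalised reads on each autosome. Its SE is the standard deviation of those ratios over √26. After confirming two peaks in a histogram, he should locate them with two-cluster k-means and treat the upper, at nearly twice the lower, as female.

Both thresholds belong in the gap. Reasonable first choices are Rx − 1.96 × SE > 0.65 for ewes and Rx + 1.96 × SE < 0.50 for rams, with the remainder unassigned. Support for those exact values is limited, so he should check them against the surviving field notes. He can then rebuild the sex column and fit the model.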